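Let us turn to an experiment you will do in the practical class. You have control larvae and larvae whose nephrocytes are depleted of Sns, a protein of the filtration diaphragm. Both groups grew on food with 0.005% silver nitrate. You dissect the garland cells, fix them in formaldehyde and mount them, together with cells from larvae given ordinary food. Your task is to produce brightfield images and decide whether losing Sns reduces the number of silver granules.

If you simply focus and shoot, you may conclude that neither group stored much silver, even when your controls are full of it. The inclusions can be pale yellow, and pale yellow hardly shows against a bright field.

So we develop them, much as we would a photograph. A little ultraviolet light turns them permanently brown, probably by reducing silver compounds to the metal. You may feel that anything photosensitive should be shielded, but here you want the reaction, and you want it equally in every cell.

Start by warming up the mercury lamp. If you need fluorescence pictures, take those first with matched exposures, because UV can bleach the labels.

Next, settle the dose. Ten seconds through the DAPI cube has worked with a 100 W lamp and a 40x/0.75 objective, but lamps differ. Photograph a spare control untreated, then after 5, 10, 20 and 40 seconds altogether. Pick the shortest time after which it gets no darker, and fix your camera settings on those developed cells.

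Now find a real cluster in brightfield. Do not hunt for nuclei with DAPI, or the cells you linger over will get extra development. Bring in the cube, open the shutter, time the exposure and close it. Go back to brightfield, photograph several planes and merge them, since the granules sit at different depths.

Repeat this for every cluster, especially those that seem to contain nothing. Keep the same objective, attenuation and field diaphragm, and do not let exposures overlap. The ordinary-food cells get the same treatment and should remain free of brown granules.

Only now does an empty knockdown cell beside a speckled control mean something. It could reflect failed uptake or failed delivery to lysosomes, which a short fluorescent dextran pulse helps distinguish. Finally, the browning is a qualitative observation, so never claim that twice as dark means twice the silver.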